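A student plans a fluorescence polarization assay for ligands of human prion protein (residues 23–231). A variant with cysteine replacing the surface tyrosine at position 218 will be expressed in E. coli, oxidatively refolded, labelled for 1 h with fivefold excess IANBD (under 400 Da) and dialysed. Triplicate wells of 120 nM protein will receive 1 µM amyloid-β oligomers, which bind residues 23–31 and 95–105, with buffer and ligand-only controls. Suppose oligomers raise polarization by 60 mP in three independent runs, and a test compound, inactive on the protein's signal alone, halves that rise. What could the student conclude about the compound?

The compound appears to inhibit oligomer binding to prion protein, roughly halving the bound fraction at this concentration if brightness is unchanged. Polarization rises because large oligomers slow the labelled protein's tumbling, and the compound's lack of effect alone argues against optical interference.

The modification is unlikely to distort this result. The dye is small and sits on the surface of the folded domain, far in sequence from both binding sites, which are disordered and do not need that fold. The reproducible 60 mP rise also shows that the labelled protein binds. A dose-response curve would give an IC50, while identifying whether the compound targets protein or oligomers requires direct binding measurements.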